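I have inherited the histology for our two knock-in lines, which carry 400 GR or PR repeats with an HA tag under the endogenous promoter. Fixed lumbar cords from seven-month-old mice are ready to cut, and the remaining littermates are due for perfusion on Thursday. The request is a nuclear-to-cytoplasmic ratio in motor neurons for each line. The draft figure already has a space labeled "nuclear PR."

Thursday's collection has to change, because I need unfixed tissue. That figure label comes from short, overexpressed polyPR. Our long version may look like wild type even if GR gives a beautiful HA signal. Anti-PR could fail too, since both antibodies need enough accessible epitope in fixed cord.

I will establish expression in two ways. For quantitative RT-PCR, I will put one primer across the shared upstream exon junction and the other in HA, then calculate 2^(−ΔΔCt) against a housekeeping gene and the GR line. For protein, I will homogenize cord in RIPA with 2% SDS, sonicate, and spin at 13,000g for 20 minutes at room temperature. The supernatant goes into a sandwich immunoassay for each repeat, with wild type for background and the opposite line for specificity.

This expectation rests on just one pair of lines, so I will still pilot both stains. I will calculate ratios only where signal exceeds wild type. If PR protein appears only in lysate, the caption becomes "expressed, localization unknown," and phenotyping continues.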